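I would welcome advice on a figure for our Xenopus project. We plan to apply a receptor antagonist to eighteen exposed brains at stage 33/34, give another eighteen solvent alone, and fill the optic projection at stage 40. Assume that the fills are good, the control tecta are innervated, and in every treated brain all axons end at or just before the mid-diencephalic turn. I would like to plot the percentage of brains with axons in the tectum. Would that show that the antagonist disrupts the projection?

Yes, that plot would show it. Arrival scoring gives false reassurance when part of the projection stops at the bend and the remainder reaches the target. Such a brain counts as innervated despite its thinned tract, and comparing the width beyond the bend with the width at it reveals the narrowing.

In the outcome you describe, nothing gets beyond the bend in any treated embryo. There are no successful axons to disguise the defect, so a width ratio would add nothing to your conclusion.

Define the tectal boundary on controls, hide the group labels, and mark each well-filled brain as innervated or not. Record any misrouting as you normally would. Then plot the percentages, print the counts above the bars, and compare the groups with Fisher's exact test. Include a representative lateral image from each group so that readers can see where the axons end.

Go ahead with the arrival plot, and describe the result as a failure to reach the tectum by stage 40.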